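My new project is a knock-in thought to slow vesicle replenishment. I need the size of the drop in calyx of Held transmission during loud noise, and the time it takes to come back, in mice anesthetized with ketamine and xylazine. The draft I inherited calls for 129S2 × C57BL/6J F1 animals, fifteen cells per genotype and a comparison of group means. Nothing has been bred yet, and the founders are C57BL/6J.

To fit a recovery curve, I first need a drop. What will these terminals be doing before the speaker comes on? In that F1 they will already be firing at around 60 Hz, at least double the C57BL/6J rate. That probably keeps them run down, so noise adds very little and I would be fitting exponentials to scatter.

The biggest fix, then, is to stay on the founders' background. Recording at one to two months should get ahead of their hearing loss, which I'll verify with brainstem responses.

Fifteen cells won't do either. The informative ones fire below about 20 Hz in silence, and only a third to a half will qualify. For fifteen of those I need 30–45 per genotype. I'll analyze them apart from the rest, and make sure the knock-in hasn't simply changed resting or driven rates.

I shouldn't commit the whole colony on such sparse strain evidence. I'll start with a few wild types, looking for quiet cells settling near 60% of baseline and a recovery constant of around 200 ms.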